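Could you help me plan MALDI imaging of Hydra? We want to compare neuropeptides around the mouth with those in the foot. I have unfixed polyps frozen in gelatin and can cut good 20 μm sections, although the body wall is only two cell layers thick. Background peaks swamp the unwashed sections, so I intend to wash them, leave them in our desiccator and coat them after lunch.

I would reconsider the desiccator. Evaporating liquid pulls on fine pores and could crack that thin wall, and a nitrogen stream does the same. Try critical point drying, in which CO₂ leaves without forming a meniscus.

Give the sections 10 s in ice-cold 150 mM ammonium acetate and 30 s in pure isopropanol. Move them directly into enough isopropanol to cover them in the dryer, since drying on the way defeats the purpose. Run in bone-dry liquid CO₂ slowly for 90 s and normally for 30 s, then flush for at least 4 min. Exceed 1200 psi and 31 °C for 4 min, ease down to 550 psi while warm, and vent.

Sublime on about 0.2 mg/cm² of α-cyano-4-hydroxycinnamic acid, then humidify over 1 ml of 5% acetic acid at 85 °C for 225 s.

Support for this is qualitative and comes from planarians alone. Dry adjacent Hydra sections each way and score cracks, peptide intensity and signal outside the tissue. If the desiccator does equally well, keep using it.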